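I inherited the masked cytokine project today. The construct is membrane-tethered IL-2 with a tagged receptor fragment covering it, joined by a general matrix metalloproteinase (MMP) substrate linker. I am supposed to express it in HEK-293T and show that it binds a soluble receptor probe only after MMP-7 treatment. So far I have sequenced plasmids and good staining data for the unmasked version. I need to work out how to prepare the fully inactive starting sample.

My default would be to assume 293T has few proteases and add marimastat for safety. But the line expresses MMP-2, -11, -15, -16 and -17, which could unmask nearly everything, and the inhibitor leaves residual activity. I could end up blaming a good mask.

I'll start with a 3C linker of equal length. The evidence is thin and labs report differing results, so I need my own diagnosis. If only the MMP construct binds untreated, I'll obtain cells lacking all five genes or make them with Cas9, three guides per gene, single-cell sorting and sequencing of each target. That means weeks, plus confirming normal production of unmasked IL-2.

Meanwhile, I can titrate marimastat from transfection onward, take the lowest nontoxic dose where background plateaus, and wash it out just before a brief digestion. I'll treat those samples as partly masked.

In the knockout, I want expression-normalized leak, (undigested − mock)/(unmasked − mock), to equal the 3C value, with binding restored by digestion. Any later reporter cells will need the deletions too.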